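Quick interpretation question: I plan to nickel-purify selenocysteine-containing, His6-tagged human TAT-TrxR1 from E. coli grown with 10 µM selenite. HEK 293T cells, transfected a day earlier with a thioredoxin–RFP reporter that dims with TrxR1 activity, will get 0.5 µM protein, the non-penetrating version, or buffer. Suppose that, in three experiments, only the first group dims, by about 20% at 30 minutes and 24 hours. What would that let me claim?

Starting in E. coli, some of your protein will probably terminate at the selenocysteine codon, and an N-terminal His tag would recover that too. This lowers the active dose but wouldn't create the signal. TAT might also alter catalysis, but it would have to nearly abolish activity to undermine delivery, which is unlikely for a short tag kept clear of the C-terminal active site. A quick activity comparison of both preparations would settle it.

Once added, much of the protein will stay on the surface or in endosomes. That fraction can't reach a cytosolic reporter, so the dimming argues that some escaped. Degraded protein could also donate selenium to endogenous TrxR1. That is plausible by 24 hours in selenium-poor medium, but degradation and resynthesis are too slow to explain the same response at 30 minutes. Free selenite carryover should affect both preparations alike.

You could reasonably claim that TAT delivers functional TrxR1 into these cells, raising reporter-measured activity within 30 minutes, with the effect still present at 24 hours. The 20% is a fluorescence change, so it doesn't give the size of the activity increase or the fraction delivered, and the late reading doesn't prove that the original enzyme survives all day.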